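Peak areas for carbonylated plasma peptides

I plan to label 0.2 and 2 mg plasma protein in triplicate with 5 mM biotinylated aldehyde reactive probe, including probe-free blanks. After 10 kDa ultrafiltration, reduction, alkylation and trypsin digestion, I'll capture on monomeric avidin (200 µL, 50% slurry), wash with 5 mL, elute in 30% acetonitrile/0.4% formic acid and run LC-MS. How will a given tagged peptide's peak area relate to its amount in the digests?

Let's start with the tenfold increase in unlabelled peptides. They have little affinity for the biotin site, and 5 mL is about fifty volumes of our 100 µL bed. Some sticky peptides will survive, as the blanks will show, but most are gone before electrospray. To spoil proportionality, they would have to coelute in quantity with our target, which should affect only occasional peptides.

Next we ask whether the avidin fills up. At very roughly 0.1 to 1 nmol of tag per mg, we load 0.2 to 2 nmol at most, against a capacity of probably a few nanomoles. That should fit, though heavily oxidised plasma would narrow the margin. Free probe also competes, since each 100 µL of reaction holds 500 nmol. We therefore need the ultrafiltration to include the usual repeated buffer exchanges, with four tenfold rounds leaving only about 0.05 nmol of that.

So we expect a given peptide's area to be approximately proportional to its amount in the digest, about tenfold higher from 2 mg if labelling and digestion are equally efficient and we inject equal eluate fractions. Weak peaks may disappear at 0.2 mg. Each peptide has its own recovery and ionisation response, so we compare it with itself across samples.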